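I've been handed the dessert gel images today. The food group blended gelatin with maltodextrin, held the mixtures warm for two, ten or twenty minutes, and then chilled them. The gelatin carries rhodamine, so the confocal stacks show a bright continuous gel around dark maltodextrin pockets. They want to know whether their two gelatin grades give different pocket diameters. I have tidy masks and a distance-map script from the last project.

Before running it, I should look inside the pockets. Coarsening can trap bright gelatin droplets there, and the script would treat them as walls, however accurate my masks are. One central speck can halve the inscribed diameter. If only one grade traps droplets, I'd report a false grade effect.

I'll label the gelatin components in 3D, turn fully enclosed islands into pocket space in copied masks, and measure both versions for both grades. That fix rests on geometry, so I'll check it against hand-drawn wall-to-wall diameters. Wherever droplets merge with walls, I'll report flagged manual values.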